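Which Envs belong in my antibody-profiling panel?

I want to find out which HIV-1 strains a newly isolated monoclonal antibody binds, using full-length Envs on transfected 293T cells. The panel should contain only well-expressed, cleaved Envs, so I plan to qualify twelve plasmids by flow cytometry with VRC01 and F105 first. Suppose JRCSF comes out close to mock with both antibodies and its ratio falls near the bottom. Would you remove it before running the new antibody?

Leave it in. JRCSF is well expressed on transfected 293T cells and behaves as efficiently cleaved, but VRC01 and b12 barely stain it, despite both neutralizing its pseudovirus. Dividing one near-background signal by another tells you nothing useful about cleavage, and it could cost you a good panel member.

Change how you qualify any strain that is dim with VRC01. First, measure expression with an antibody that binds outside the CD4 binding site, such as 2G12 or PGT121, making sure the strain carries its epitope. Then look at two quantities separately: PGT151 relative to that marker, and F105 relative to that marker. PGT151 binding depends on cleavage, so a strong signal together with weak F105 binding supports cleavage, although the evidence is indirect.

Run JRFL alongside. If JRCSF matches it for 2G12 and PGT151, stays low with F105 and is much dimmer with VRC01, that suggests the ratio is misleading you.

Then profile your new antibody on the qualified panel, and normalize its binding to the independent expression marker.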